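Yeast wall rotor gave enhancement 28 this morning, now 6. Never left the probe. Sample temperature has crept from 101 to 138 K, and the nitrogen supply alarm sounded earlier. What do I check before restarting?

Check the nitrogen supply first. Warming from 101 to 138 K can explain that whole loss, and the sample is probably fine, since the usual glycerol and water matrix stays glassy until about 160 K. Stop the acquisition, turn the microwaves off and leave the rotor in the cold probe. If gas pressure or spinning is unsteady, do a controlled spin down and call the facility manager.

Find out which alarm sounded, then check the supply dewar's level and delivery pressure, and whether the heat exchanger is actually refilling. An empty or depressurized dewar is likeliest, so swap it or restore pressure, and see whether the automatic fill needs resetting. If liquid is plentiful, check the gas source and compare bearing, drive and cooling flows with this morning's values. Low flow at normal pressure suggests ice, which needs staff to warm and purge the line. Normal flows with a newly frosted transfer line suggest a leaking connection or failed insulating vacuum. If the room oxygen alarm sounds, leave immediately.

Once you are back near 101 K, allow 15 to 20 minutes to settle with steady spinning. Retune and match, since both shift with temperature, and check the proton pulse. Confirm that no gyrotron interlock has tripped, then record fresh spectra with microwaves on and off using this morning's settings. An enhancement in the mid to high twenties means you can restart.

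If it stays low, run the facility standard. A low result there points to microwave delivery. A normal result points to your sample, so look in the temperature log for a warmer excursion that could have let ice crystallize. Ejecting, thawing briefly and refreezing quickly usually restores the glass, and you can inspect the cap while it is out. Add fresh radical only if that fails.

Keep the data collected before the drift, but repeat any 2D that ran through it, and make sure the dewar will last the whole run.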